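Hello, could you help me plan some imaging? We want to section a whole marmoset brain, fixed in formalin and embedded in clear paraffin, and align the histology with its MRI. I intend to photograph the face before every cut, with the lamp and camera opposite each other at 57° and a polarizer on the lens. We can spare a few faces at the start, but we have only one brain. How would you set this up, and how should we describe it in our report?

Use those spare faces to choose the lamp position before committing. Your 57° is Brewster's angle for paraffin, a sensible way to exclude buried tissue. In human neocortex, however, exact alignment gives weak contrast and prominent vertical stripes. A slightly raised lamp improves contrast and reverses the brightness order of gray and white matter. For a whole marmoset brain, treat that as an expectation to check.

First, measure both angles from the surface normal, turn the polarizer to pass the s-polarized reflection and take a reference photograph.

Next, leave camera and polarizer alone. Raise the lamp a few degrees, aim it down at the block and photograph the same face. Repeat at several heights, recording each.

Compare the anatomy across these pictures, and look closely wherever tissue slopes beneath the wax. Too much offset can wipe out the stripes while exposing deeper tissue, so the smoothest picture is not necessarily the best. If exact alignment is already clear, keep it. Otherwise take the smallest offset that gives clear contrast without show-through.

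Hold that lighting for the series. Assign gray and white matter by anatomy, and revisit thresholds if the lamp ever moves. Expect some stripes with a small offset. You can try reducing them with column normalization and with Fourier masking, each with median filtering, and keep whichever looks cleaner.

Your report can safely give the geometry, the chosen offset, the filtering and any contrast change you actually see. You could call the stripes possible blade marks. It would go too far to assert that you overcame swamping by the Brewster reflection, since simply steering ordinary glare away could explain an improvement too. Nor would your one specimen justify recommending the setting for all whole brains.

Run the comparison first, and start the series only once a position shows clear anatomy with buried tissue hidden.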